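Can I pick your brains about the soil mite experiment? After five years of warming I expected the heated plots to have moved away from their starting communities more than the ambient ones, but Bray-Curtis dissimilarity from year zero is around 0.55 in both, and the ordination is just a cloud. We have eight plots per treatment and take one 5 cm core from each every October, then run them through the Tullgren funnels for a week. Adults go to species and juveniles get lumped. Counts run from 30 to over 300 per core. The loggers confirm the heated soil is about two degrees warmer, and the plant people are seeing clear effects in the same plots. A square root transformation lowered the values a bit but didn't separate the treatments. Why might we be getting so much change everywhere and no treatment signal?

The likeliest cause is that one 5 cm core is too small a sample of a plot. Mites are so patchy that cores taken side by side on the same day can differ by 0.5, so much of your 0.55 may not be change at all. The single baseline core also puts its own noise into every comparison.

Your tenfold range in counts adds to this, because Bray-Curtis responds to totals. Cores of 30 and 300 mites score at least 0.82 even with identical proportions. Try relative abundances, and analyse total density separately. Leave the lumped juveniles out of the composition analysis, since one large, variable category can swamp the species.

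The quickest check uses existing data. Calculate dissimilarities among plots in year zero, and between consecutive years within plots. If both are near 0.55, and distance from baseline doesn't grow with time, noise probably dominates. Confirm it with four or five same-day cores from several plots, extracted separately. For past years, you can gauge counting noise by randomly splitting each core's individuals in two and comparing halves within and between years. That misses patchiness between cores and probably understates noise for mites, so you still need the real replicates.

Shared year effects come next, as October moisture or funnel conditions can shift all plots together. These would show as samples grouping by year. Distance from baseline also ignores direction, so the treatments could move equally far in different ways. Compare heated with ambient directly, using principal response curves or PERMANOVA on plot averages for the last three years, permuting whole plots. Negative binomial mixed models for total counts and common species, with a treatment by time term, are often more sensitive.

Next October, take about five cores per plot to a fixed depth, record soil moisture and randomise treatments across the funnels. Use narrower cores if disturbance is a concern, keeping one standard core for continuity. You can't improve the baseline, but randomised treatments can be compared without it.

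If better sampling still shows nothing, the effect may really be small. Mites often respond more to drying than to modest warming, so report the effect size with its confidence interval.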